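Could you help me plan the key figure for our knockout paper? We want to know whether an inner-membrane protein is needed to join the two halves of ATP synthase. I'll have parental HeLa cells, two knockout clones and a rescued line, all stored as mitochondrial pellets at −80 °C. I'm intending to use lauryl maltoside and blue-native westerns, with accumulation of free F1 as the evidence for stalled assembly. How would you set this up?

Your claim rests on free F1, so begin by finding out whether that band depends on the gel method. Lauryl maltoside is dodecyl maltoside, and some extracts of frozen mammalian material made with it, including HeLa S3 extracts, show separate F1 on blue-native PAGE. Coomassie G-250 probably pulls some F1 off Fo. Your parental and rescued lines are useful controls, but they pass through the same procedure and cannot tell you whether F1 was free before loading.

Here is the order I would work in.

1. Choose a knockout extract that shows the band and split it, ideally doing the same with a parental extract. Using the same tube for both runs keeps freezing and extraction constant.
2. Prepare one portion for blue-native PAGE as usual.
3. Prepare the other for high-resolution clear-native PAGE, without adapting anything yet. Add one-tenth volume of 50% glycerol and one-tenth volume of 0.1% Ponceau S. Use no Coomassie anywhere, and run with a clear-native cathode buffer containing both anionic and neutral detergents.
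4. Run the portions side by side on 3–12% gradients with 3% stacking gels. Pick one load between 5 and 10 µg and use it throughout.
5. Detect ATP5A on both membranes. An antibody to Fo would miss the very species you need to measure.
6. Calculate the ratio of free F1 to holoenzyme for each lane.

If the ratio is about the same both ways, the F1 likely comes from the sample or its freezing and extraction, and you can weigh it against the parental and rescued lines with that in mind. If it falls on clear-native PAGE, that points to a blue-native artefact. In that case, hold back the assembly claim and try the full clear-native method on all four lines.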